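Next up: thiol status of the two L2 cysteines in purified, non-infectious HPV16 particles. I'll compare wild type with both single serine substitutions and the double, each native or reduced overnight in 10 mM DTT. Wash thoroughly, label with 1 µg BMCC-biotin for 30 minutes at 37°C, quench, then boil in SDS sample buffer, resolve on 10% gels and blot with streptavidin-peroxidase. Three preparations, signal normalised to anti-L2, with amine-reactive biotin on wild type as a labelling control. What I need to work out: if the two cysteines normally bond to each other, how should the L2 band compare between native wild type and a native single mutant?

Consider the cysteine left unpaired in a single mutant. It is packaged into a capsid that tightens as L1 disulfides form, then sits through purification and storage. It could oxidise during those waits, although confinement with few available partners should limit that.

The larger difficulty comes during labelling. Most of L2 lies inside the mature capsid, and the N-terminal region containing these cysteines is poorly exposed until cell binding changes the particle's conformation. Nothing in the 30-minute incubation supplies that trigger, so the bulky BMCC-biotin probably seldom reaches the thiol. Boiling finally exposes it, but the reagent has already been quenched.

The controls cannot resolve this. Amine-reactive biotin can label lysines elsewhere on L2, while overnight DTT both reduces L2 and loosens the L1 shell, changing oxidation state and access together.

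Native wild type and native single mutants will therefore most likely both give little or no L2 signal, even if the disulfide exists. Reduced wild type and single mutants should label, while the double remains blank. To test bonding, denature unreduced particles in SDS with excess BMCC-biotin already present, near pH 7, then quench. Labelled single mutants beside unlabelled wild type would then support the disulfide, which non-reducing peptide mass spectrometry could confirm.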